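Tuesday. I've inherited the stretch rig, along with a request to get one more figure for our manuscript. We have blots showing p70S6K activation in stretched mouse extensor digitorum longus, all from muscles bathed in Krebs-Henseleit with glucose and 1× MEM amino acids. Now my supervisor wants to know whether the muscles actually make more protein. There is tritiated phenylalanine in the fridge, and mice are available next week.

My first instinct is to add tracer to the existing bath, since the blots look so good. But that buffer can give exactly those blots with no measurable increase in synthesis. They tell me nothing about whether it suits this job. I need DMEM with 25 mM glucose.

Could I just add leucine? That would be a guess, because the ingredient that matters is unknown.

So I'll preincubate for half an hour in gassed DMEM at 37 °C, then give 90 minutes of intermittent 15% stretch, leaving controls at optimal length. Medium gets changed every half hour. The last change carries 10 µCi/mL tracer and 2.7 mM phenylalanine, which means adding 2.3 mM to the 0.4 already there. I'll divide cpm per mg of washed protein by medium cpm per nmol phenylalanine, then by 0.5 hours.

I only know of one lab behind this advice, so next week becomes a pilot. If incorporation rises, I'll size the real experiment from that effect and its scatter. I also have to repeat the blots in DMEM so that both figures describe the same conditions.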